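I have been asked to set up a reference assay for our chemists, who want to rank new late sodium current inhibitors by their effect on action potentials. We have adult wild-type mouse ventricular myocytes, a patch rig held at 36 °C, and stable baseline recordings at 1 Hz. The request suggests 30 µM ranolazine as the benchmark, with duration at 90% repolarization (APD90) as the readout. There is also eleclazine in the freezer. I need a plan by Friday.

The benchmark is my biggest decision. It is tempting to reason that less inward current means a shorter action potential, and that ranolazine's block of IKr hardly matters in mice. But dismissing IKr leaves every other off-target open. Under these conditions I should expect ranolazine to prolong APD90 even as it inhibits late current. Other potassium currents could explain that, although the cause is unidentified. As a standard for shortening, it would make a working assay look broken.

I will use the more selective eleclazine at 10 µM. Our wild-type cells should be suitable, because it shortens their action potentials too, which suggests that their small late current does affect repolarization.

First, I will write down a separate prediction for each compound.

Second, I will establish block directly, with one-second steps from −120 to −20 mV every ten seconds. I will subtract the current left after replacing external sodium with N-methyl-D-glucamine, integrate from 350 to 800 ms, and divide by cell capacitance.

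Third, I will record action potentials before and during exposure to those same concentrations. Each cell gives me 100 × (drug APD90 − baseline APD90)/baseline APD90. I also want triangulation, APD90 − APD25, in case only late repolarization moves.

Fourth, I will interleave vehicle recordings of matching length to expose drift.

Fifth, I will size the main experiment from a pilot. The evidence behind my predictions is thin, so for ranolazine I will commit to a direction only. Baseline APD90 should be on the order of 100 ms.

Finally, if a compound inhibits late current yet lengthens APD90 while eleclazine shortens it, I will flag possible additional targets. APD90 alone therefore cannot rank potency. I will also warn the chemists against extending our findings to other doses, faster rates, whole hearts or people. Ranolazine actually shortens QTc in patients with long QT syndrome type 3.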